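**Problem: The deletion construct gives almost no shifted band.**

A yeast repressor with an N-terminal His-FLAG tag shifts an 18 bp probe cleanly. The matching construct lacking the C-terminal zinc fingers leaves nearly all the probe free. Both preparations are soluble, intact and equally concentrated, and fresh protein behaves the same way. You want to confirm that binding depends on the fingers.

**Action:** Remake both proteins without His-FLAG, or with it at the opposite end. A tag can mask a secondary binding surface that the complete repressor can do without but the fingerless one cannot, so repeating the original gel settles nothing. Titrate each pair on 20, 40 and 60 bp probes, as changing length can also reverse the verdict. If removing or relocating the tag restores the missing band, the original construct exaggerated the defect. Give untagged results priority, and report dependence only when binding stays absent across tag arrangements and lengths.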